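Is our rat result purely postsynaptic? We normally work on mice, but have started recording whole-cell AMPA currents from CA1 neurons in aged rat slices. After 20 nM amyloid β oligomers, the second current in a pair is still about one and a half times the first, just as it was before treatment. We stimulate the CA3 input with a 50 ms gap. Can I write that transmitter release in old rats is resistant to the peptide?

For now, you can write, "The paired-pulse ratio was unchanged, which does not exclude altered release." Oligomers can push release up at 10–20 nM and down at several hundred nanomolar, though aged rats may respond differently.

To claim resistance, you need to watch the vesicles. Compare FM1-43 unloading, or a pHluorin signal, between treated and vehicle tissue. This is the experiment that matters most, and I would favor it over a conflicting ratio because it bypasses AMPA receptors.

Those receptors might be misleading you. Desensitization left by pulse one may ordinarily trim response two. If amyloid has already desensitized them, you lose some of that trimming, which could cancel the drop in ratio expected from greater release. The idea has not been replicated. Even without amyloid, labs get mixed results on whether blocking desensitization raises the ratio, so find out what happens in your rats.

For a supporting test, put both groups in 100 µM cyclothiazide with identical solvent and timing. Record other slices for equally long without it, so that rundown isn't mistaken for a drug effect. Wait 10 minutes or more for stable currents, and check that the larger responses don't trigger spikes. Take baseline pairs at 25 ms, 50 ms and some longer gaps. Then wash in oligomers or vehicle, maintaining cyclothiazide, and record again 30 minutes later.

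Compute PPR = mean second response / mean first response, and compare its change across groups. A bigger first current with lower PPR points to more release, and the opposite pattern points to less. Bear in mind that cyclothiazide can also act on release and inhibition.

Finally, reverse the order in fresh slices, giving cyclothiazide after treatment. Subtract the PPR change it produces under oligomers from the change under vehicle, and test that interaction. Masking predicts a positive difference. If vehicle PPR fails to rise, your data don't support that account.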